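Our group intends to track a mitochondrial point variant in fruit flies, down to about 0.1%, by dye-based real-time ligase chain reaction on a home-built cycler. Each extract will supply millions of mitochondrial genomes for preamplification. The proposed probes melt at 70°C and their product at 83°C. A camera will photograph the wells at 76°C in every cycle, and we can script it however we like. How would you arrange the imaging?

With so rare a variant, one naturally asks whether enough copies will be sampled, but millions of genomes should contain thousands.

I would think instead about what the sample does while you photograph it. When a detector watches an unquenched reaction, collecting more light also means incubating for longer. If by-products can replicate, you may get a more precise picture of a dirtier reaction.

Your ligase will be active through every exposure. In pooled-DNA SNP assays, it appears to make false products even 5–10°C above the probes' predicted melting temperatures, probably from short-lived pairings, and ten more seconds of reading can leave the limits about three times higher. I can only suspect the same on your rig. If so, averaging many frames would make variant-free flies cross threshold sooner, and you might conclude that a line had lost a variant it still carries.

Script the least time at 76°C that yields a dependable image. Capture all wells together as soon as the temperature settles, and resume cycling before saving files. Also shorten one probe on each strand until it melts at 65–67°C. Then test the suspicion by running mixture standards and about 25 variant-free samples with and without a ten-second delay before the exposure. Earlier background and poorer limits with the delay would implicate the hold. Adopt the timing with the lowest limits, and fix it in the script.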